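Someone delivering a reporter gene to a cultured epithelial sheet would naturally assume that each glowing cell is part of the sheet. Rare positives, however, can be stray cells sitting on top. Flattened images merge the two, and delivery is overestimated until side views reveal where each positive lies.

The difficulty is a general one. A method that cannot tell residents from visitors adds them together, and the error matters most when true residents are few.

**Worked case**

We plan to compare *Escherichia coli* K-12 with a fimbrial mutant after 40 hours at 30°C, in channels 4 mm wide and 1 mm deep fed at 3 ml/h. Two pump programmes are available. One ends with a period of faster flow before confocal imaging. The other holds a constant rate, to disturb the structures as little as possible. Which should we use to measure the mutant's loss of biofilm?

The biofilm corresponds to the sheet, and settled bacteria to the stray cells. The constant programme gives little more than 1 mPa of wall shear, so unattached cells can stay and be measured. This matters little for a thick wild type, but greatly for a sparse mutant. If it read 12% of wild type and two thirds of that were loose, a 25-fold defect would appear about eightfold.

Side views will not rescue this experiment, since a cell resting on glass lies at the same height as one stuck to it. Attachment has to be tested by force, so choose the first programme. Set its final rate and duration on spare wild-type channels, stopping where drifting cells are gone and established structures still hold. Flush all channels alike with complete medium at 30°C. Return to 3 ml/h, stain with SYTO 9 and propidium iodide, and call the remaining clumps biofilm only if they are viable.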